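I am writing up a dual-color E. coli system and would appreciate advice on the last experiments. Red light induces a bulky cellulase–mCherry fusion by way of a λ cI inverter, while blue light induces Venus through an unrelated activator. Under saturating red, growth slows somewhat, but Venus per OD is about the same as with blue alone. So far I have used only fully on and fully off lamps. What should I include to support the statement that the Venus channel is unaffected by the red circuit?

Your matching endpoints could be lowered for different reasons. With red off, cI is plentiful and may suppress Venus despite lacking a designed target in that circuit. With red on, cI declines but the fusion imposes a load.

First, chart the expected cI and fusion levels for every lighting combination. Fill in intermediate intensities of both colors, especially dim red, and record both reporters. Holding blue fixed, divide background-corrected Venus per OD at each red dose by its no-red value. Ratios over one suggest relief of suppression, while ratios under one suggest burden.

Second, test the same sensor with its inverter removed, asking whether any red dependence disappears. This reverses induction and can reduce output around sevenfold, so it cannot settle cancellation alone.

Third, retain the inverter but delete the fusion. If red now raises Venus, burden was probably masking suppression. This check is logical but undemonstrated, and the suppression itself rests on evidence from one strain.

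Claim independence if Venus stays level throughout these tests, and limit the claim to the conditions measured.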